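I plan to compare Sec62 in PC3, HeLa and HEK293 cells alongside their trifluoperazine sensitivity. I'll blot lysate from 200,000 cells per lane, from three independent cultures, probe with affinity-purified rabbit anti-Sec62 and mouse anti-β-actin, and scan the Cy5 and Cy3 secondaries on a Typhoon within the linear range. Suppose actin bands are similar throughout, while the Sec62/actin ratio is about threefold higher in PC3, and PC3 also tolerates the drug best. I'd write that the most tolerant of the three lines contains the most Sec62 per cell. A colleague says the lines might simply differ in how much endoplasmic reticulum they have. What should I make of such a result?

For the proposed sentence to be wrong despite good controls, the threefold ratio would have to reflect something other than Sec62 per cell. The denominator is one possibility, since cell lines can differ in actin content. Here, however, each lane contains the same number of cells, the actin bands are similar and detection is linear, so the difference lies in the Sec62 signal itself. A counting or extraction error would have to approach threefold, recur across independent cultures and leave actin looking unchanged. That is unlikely.

The colleague's suggestion concerns something that actin cannot reveal. PC3 cells might have more endoplasmic reticulum, with an ordinary amount of Sec62 per unit of membrane. It would take about three times as much of the organelle to explain the whole difference, and a partial contribution is quite plausible. Even the full amount, though, would leave each PC3 cell containing three times as much Sec62. Organelle abundance could explain the observation without contradicting it, and would matter only for a claim that Sec62 is selectively enriched.

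The statement therefore stands: of these three lines, PC3 tolerates trifluoperazine best and contains the most Sec62 per cell, by about threefold. Blotting for calnexin or Sec61α would address selective enrichment if that became of interest, but is unnecessary for this wording. Showing that Sec62 causes the tolerance would be a separate step, requiring knockdown or overexpression within one line.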